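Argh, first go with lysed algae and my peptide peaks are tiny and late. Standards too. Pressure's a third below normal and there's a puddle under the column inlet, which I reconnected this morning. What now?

The inlet fitting is almost certainly leaking, so remake that connection. Less flow through the column gives low pressure and late peaks, and part of each injection is ending up in the puddle. That explains the standards too, so leave your algae prep alone for now.

Stop the pump, let the pressure reach zero, and mop up with gloves on. Undo the fitting and check that the tubing end is clean and square and the ferrule undamaged. Push the tubing fully into the port and hold it bottomed while tightening. PEEK fittings should be firmly finger-tight, while an already swaged steel ferrule needs about a quarter turn more with a wrench. Viper-type fittings need fingers only.

Restart at low flow, step up to your usual rate, and hold a dry tissue against the joint for a few minutes. If it stays dry and the pressure is back to normal, equilibrate for ten column volumes and inject a standard twice. Check the joint again at the highest pressure in the gradient, when tubing is most likely to slip. Normal retention times and areas mean you're ready.

If it still drips, replace the fitting and recut or replace the tubing, because forcing it can ruin the port. A steel ferrule swaged for another make of column may sit at the wrong depth and needs a fresh capillary and ferrule. Also check that the drip isn't from the column's own end nut. If everything is dry but pressure stays low, purge the pump for about five minutes per line and check any other joints you touched. Tailing after the repair usually means a gap beneath the tubing, so reseat it.

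Rerun everything injected since this morning, since those areas can't be corrected reliably. Keep the lysates cold meanwhile, and spin them at about 15,000 g for ten minutes before reinjecting so algal debris doesn't block the frit.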